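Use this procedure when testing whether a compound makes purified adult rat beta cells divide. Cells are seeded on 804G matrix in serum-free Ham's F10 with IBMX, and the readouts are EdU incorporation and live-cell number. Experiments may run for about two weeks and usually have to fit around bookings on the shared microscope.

These cells lose their proliferative response to methylprednisolone by day 6 after seeding while staying viable, so a negative result depends on when dosing began. Other compounds cannot be assumed to escape this.

1. Start the test compound, vehicle and a 0.1–1 µM methylprednisolone control by day 1. This step matters most. The steroid still raises DNA synthesis from a day 3 start, but increased numbers are established only with dosing from the outset.
2. Renew medium and compounds every 72 hours, up to day 15. Continuous steroid keeps DNA synthesis elevated that long, so meet a late booking by lengthening treatment.
3. Give 10 µM EdU for 72 hours, beginning at least three days after the first dose, because the response takes that long to appear.
4. Count live cells on day 1 and at the endpoint. The control should expand about 1.5-fold by days 12–15, showing that growth was possible and detectable.
5. Accept a lack of expansion at the tested dose if treatment ran from day 1 and the control expanded. Repeat any late-start negative with early dosing.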